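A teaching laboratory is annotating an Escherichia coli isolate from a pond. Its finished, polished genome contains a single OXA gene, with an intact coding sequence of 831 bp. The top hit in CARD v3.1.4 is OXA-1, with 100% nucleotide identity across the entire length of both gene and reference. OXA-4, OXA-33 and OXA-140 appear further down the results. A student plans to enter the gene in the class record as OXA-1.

Question 1. When can a top hit in this family give the wrong name?

Answer. It can mislead when a short read fits several entries equally well, or when the winning reference is only a fragment. In CARD v3.1.4, OXA-33 and OXA-140 are shortened duplicates of OXA-4. Abundant short-read hits to them should be traced to that full-length allele and confirmed by assembly. Calling such hits OXA-1 out of familiarity would be a mistake.

Question 2. Does that difficulty affect the pond isolate?

Answer. It does not. The query is already a complete gene, and it matches a full-length reference exactly from end to end. Every position that separates OXA-1 from its relatives has therefore been examined. The lower hits appear because family members resemble one another, and they do not represent additional genes.

Question 3. What should the student record?

Answer. The student should accept the top hit and record one OXA-1 gene, along with its identity, coverage and the database version. No merging or further assembly is needed.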